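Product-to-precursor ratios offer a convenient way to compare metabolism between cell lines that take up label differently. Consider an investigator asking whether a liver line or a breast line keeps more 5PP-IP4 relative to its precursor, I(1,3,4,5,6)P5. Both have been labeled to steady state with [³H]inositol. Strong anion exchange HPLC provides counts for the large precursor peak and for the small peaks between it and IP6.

The numerator needs its own blank in each line. An unidentified substance appears to share the 5PP-IP4 retention time, so uncorrected ratios could rank the lines by their contaminant. The peak is still worth measuring, as the bulk of it can be IP6K-dependent under ordinary growth conditions.

For each line, obtain a derivative lacking every expressed IP6K, and establish that IP6K3, IP7 and IP8 cannot be detected. Label it alongside its parent at least three times. Use standards and narrow fractions to distinguish the 5PP-IP4 position from the earlier peak of I(2,3,4,5,6)P5 or I(1,2,4,5,6)P5. Kinase removal enlarges that earlier peak while shrinking the later one to a remnant, and summing them conceals the decrease.

After normalizing to lipid counts, calculate R as knockout divided by parent for the later peak. The corrected ratio is (1 − R) × parental peak/parental I(1,3,4,5,6)P5.

Never transfer R between lines. Its generality is untested, and cells poor in pyrophosphates may show a smaller decline. The correction also removes too much if the contaminant increases in the knockout, so interpret small differences cautiously.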